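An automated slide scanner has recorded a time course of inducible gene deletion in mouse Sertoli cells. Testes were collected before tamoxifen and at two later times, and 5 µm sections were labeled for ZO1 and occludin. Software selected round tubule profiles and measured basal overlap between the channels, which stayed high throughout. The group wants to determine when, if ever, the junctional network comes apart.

Round profiles mean that every measured tubule was cut perpendicular to its junctional mesh. A line crossing that slice leaves a dot or arc, whether or not it connects to anything beyond. Fragments retaining both proteins also retain overlap. High overlap is therefore compatible with a shattered network. Since the connections run along the wall, the image must too. At each time, stain whole-mount tubules for ZO1, acquire confocal stacks, and project the near wall alone at maximum intensity. Assess whether cell borders join up, confirming that they do in uninduced controls.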